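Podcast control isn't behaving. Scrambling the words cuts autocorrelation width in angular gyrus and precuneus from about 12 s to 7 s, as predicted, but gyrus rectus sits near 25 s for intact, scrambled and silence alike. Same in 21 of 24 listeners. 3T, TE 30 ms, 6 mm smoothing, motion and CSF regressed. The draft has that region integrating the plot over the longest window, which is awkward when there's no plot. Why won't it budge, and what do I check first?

That 25 s is most likely artifact, so take the plot integration claim out of the draft. Gyrus rectus lies just above the sinuses and loses much of its signal at 3T with a 30 ms TE. In smoothed data, what remains can be dominated by slow noise that mimics a long neural timescale whatever is playing, and shared anatomy would explain the consistency across listeners.

1. Check dropout first. Overlay the region on each unsmoothed mean EPI, and compare intensity and temporal SNR (tSNR) with precuneus. Poor signal doesn't lengthen autocorrelation in every dataset, so plot each rectus voxel's width against its tSNR. Longer widths at lower tSNR point to artifact. See whether your three exceptions have better coverage. Then re-extract from unsmoothed voxels with good signal, since 6 mm smoothing mixes in edge artifacts. Treat precuneus the same way, because the extra thermal noise can itself shorten widths.

2. Plot the time courses and spectra for drift. If power piles up below 0.01 Hz, high-pass there and recompute all regions, because filtering also shortens real timescales.

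3. Test for breathing and residual motion, which your regressors only partly remove. Add respiratory regressors if recorded, or aCompCor otherwise. Similar widths in adjacent nonbrain voxels would strongly support artifact.

Before interpreting any remaining slowness, regress tSNR out of the width map and see whether the residual pattern replicates in an independent dataset, though artifacts tied to anatomy can replicate too.

If few usable voxels remain, report the region as unmeasurable, applying one coverage threshold across the brain. Studying it properly would call for multi-echo or a shorter TE with thinner slices. Your angular gyrus and precuneus effect can carry the paper.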